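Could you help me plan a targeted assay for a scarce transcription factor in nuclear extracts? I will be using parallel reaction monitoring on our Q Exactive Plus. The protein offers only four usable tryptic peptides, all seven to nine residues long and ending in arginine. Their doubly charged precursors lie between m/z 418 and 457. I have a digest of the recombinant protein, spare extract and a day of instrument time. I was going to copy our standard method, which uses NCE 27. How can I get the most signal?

Spend the day on collision energy, and begin at the bottom of the range. On your instrument, peptides of this description usually yield the most fragment signal at a direct collision energy (CE) of 10-12.

The standard conversion for doubly charged ions is CE ≈ NCE × (m/z ÷ 500) × 0.9, which puts your normalized setting at about 20-22. That is too high, and trying a few units on either side would still miss the best value. These peptides may break so readily, helped by a mobile proton, that surplus energy destroys useful fragments, or the instrument's calibration or energy scale may disagree with the formula. You can set up the assay without choosing between those accounts.

1. Prepare enough recombinant digest for repeated equal injections. About 50 fmol each is a reasonable load.
2. Change the method from normalized energy to direct CE, and run all four peptides at 10, the lowest value allowed.
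3. Score each peptide separately. One option is to add up the peak areas of its ten strongest fragments.
4. Inject again at 12, 14 and onward, with everything else fixed, until each score has clearly dropped.
5. Note each peptide's best energy. You will often see nothing but a decline, in which case you should record that the maximum lies at the instrument limit.
6. Run a separate NCE series that includes 27, and compare the measured areas without converting the settings. Direct CE nearly always reaches the higher maximum here, but keep NCE for the occasional peptide that prefers it.
7. Inspect the fragments in your spare extract for interference. If you need a cleaner quantifier ion, take the energy from that ion's own curve.

Build the method with direct CE 10 for all four peptides, and change an entry only where another setting delivers more clean signal.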